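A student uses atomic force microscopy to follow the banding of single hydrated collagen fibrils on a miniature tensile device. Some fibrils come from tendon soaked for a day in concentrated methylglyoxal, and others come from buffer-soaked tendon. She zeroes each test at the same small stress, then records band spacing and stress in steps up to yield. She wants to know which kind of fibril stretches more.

Her zero was recorded after glycation, which can itself shorten the banding period, D.

1. What should she compare first? She should compare starting periods, D₀. In tendon, shortening can reach 1–2 nm, much of native extension to yield, though isolated fibrils may differ.

2. Why might percentages mislead? The strain (D − D₀)/D₀ rises whether fibrils begin shorter or end longer.

3. What should she report if baselines differ? She should lead with D₀, absolute D at yield and stiffness, the maximum gradient of smoothed stress against D in MPa/nm. Strain comes second.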